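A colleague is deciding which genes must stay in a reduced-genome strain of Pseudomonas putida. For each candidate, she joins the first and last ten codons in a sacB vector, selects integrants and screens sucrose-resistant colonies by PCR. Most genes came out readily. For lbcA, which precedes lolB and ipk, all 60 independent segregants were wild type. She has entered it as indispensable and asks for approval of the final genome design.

The lbcA entry should be marked unresolved. Her screen puts the 95% upper bound on mutant frequency near 3/60, or 5%, where a harmless allele would approach half. However, lolB and ipk are essential, and even an in-frame deletion can lower their expression by removing an internal promoter or destabilizing the transcript.

She should put the gentamicin resistance gene aacC1 between her existing arms, facing the same way as the operon, with its own promoter and no terminator. The lolB ribosome-binding site and start codon must remain intact. She should then counterselect on sucrose plus gentamicin, confirm loss of the vector and every intact lbcA copy, and compare downstream transcripts with wild type.

This design has precedent at the same locus in P. aeruginosa, although the evidence is qualitative, rescue by the promoter is untested, and transfer to P. putida is an inference. If she recovers the mutant, lbcA can come off the list. The cassette must then stay in the genome design, because the strain may depend on its promoter.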